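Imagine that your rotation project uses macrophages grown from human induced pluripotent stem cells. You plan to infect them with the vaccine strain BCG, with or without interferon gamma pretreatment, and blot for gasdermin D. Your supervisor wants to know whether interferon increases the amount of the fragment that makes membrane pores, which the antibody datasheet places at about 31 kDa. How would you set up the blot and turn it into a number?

Run a known sample of the canonical fragment on the same gel, and give that name only to a band that travels with it.

Here is how. Take differentiated THP-1 cells, add LPS at 100 ng/mL for four hours, and follow with nigericin at 20 µM for thirty minutes. Load their lysate on a 12% Bis-Tris gel beside your infected samples and matched uninfected ones, with and without interferon. Transfer, probe, and image without saturating the bands. Now compare positions. If you have a single sharp band level with the reference, measure it in the normal way. If you have two, measure them individually. The one that lines up is your canonical fragment, and the other goes into the report as unassigned. If nothing lines up, you have no band to report as that fragment.

Why isn't the datasheet enough? Because mycobacterial infection of THP-1 cells yields two bands between 30 and 32 kDa, and only the upper matches the pore-forming fragment. You might hope that another antibody would help, but two different antibodies see both bands. Both really are gasdermin D. Alternative cleavage is one possible explanation for the lower band, later modification is another, and whether it makes pores remains an open question.

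Please don't leave here having memorized "take the top band." Your stem-cell-derived macrophages may behave differently. Primary human monocyte-derived macrophages, for instance, show no detectable cleavage through three days of M. tuberculosis infection. In a new cell type, the reference lane is where you begin, and it checks the assignment for you.

Remember also that a matching band demonstrates cleavage, and that you need a separate test to say the cells died because of it. So give your supervisor the interferon effect on the matching band, show any second band alongside, and state whether counting it would alter your answer.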